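Skimming the lignin work, I'd have taken near-complete enzyme binding as proof that the attachment chemistry worked. But lignin binds nearly all the protein even when its attachment groups are sparse. With few such groups, the bound enzyme does very little, probably because the exposed greasy backbone inactivates it.

Lead extraction holds a similar surprise. Beads bearing DNA designed to recognise lead also collect it, in dilute buffer, when they carry an unrelated sequence. The backbone and support supply sites of their own. In neither case does capture prove that the intended link did the capturing.

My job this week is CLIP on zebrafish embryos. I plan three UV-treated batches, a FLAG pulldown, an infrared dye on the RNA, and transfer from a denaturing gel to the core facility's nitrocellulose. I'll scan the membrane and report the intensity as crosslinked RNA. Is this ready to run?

I too am treating presence on a solid as evidence of how something got there. Surfaces can hold molecules through many feeble contacts, and a detector can't tell those from the intended attachment. My intended link is the UV bond to protein, and my lignin is the membrane. RNA staying without that bond would make me overstate crosslinking in all three batches. I can't borrow a coating or buffer as a cure, because nobody has established how the membrane retains it.

So it isn't ready. With biotin detection, non-crosslinked RNA gives around 8% of the signal, sometimes 20% or more, depending on the nitrocellulose product. For my embryos and dye, that's a suspicion to test. I'll process an equal number of unirradiated embryos alongside, scan both lanes without saturation, and subtract local background. Unirradiated divided by irradiated will estimate the UV-independent share. If it exceeds about a fifth, I'll split the samples across two products and see whether it falls.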